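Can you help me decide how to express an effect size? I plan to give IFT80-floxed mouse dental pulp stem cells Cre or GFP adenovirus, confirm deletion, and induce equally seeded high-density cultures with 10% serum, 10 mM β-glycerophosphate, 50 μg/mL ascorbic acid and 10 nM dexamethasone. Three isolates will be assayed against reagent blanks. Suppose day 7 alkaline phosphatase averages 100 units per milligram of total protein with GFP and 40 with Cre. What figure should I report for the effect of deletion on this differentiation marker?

The figure depends on whether activity per milligram means the same thing in both groups. IFT80 loss could slow proliferation, leaving fewer Cre cells by day 7. However, fewer cells contribute less protein as well as less enzyme, so your normalisation already handles this. Density can also influence differentiation itself, but equal, high-density seeding should keep both groups near confluence, making a 2.5-fold difference from that alone unlikely.

The medium could also affect the measurement. Serum brings protein and some alkaline phosphatase, ascorbate promotes collagen deposition, and β-glycerophosphate releases phosphate, which inhibits the enzyme. Ordinary washing removes most serum and phosphate. To create your result, extra protein would have to inflate the Cre denominator 2.5-fold relative to GFP, which is implausible in washed day 7 lysates. If the controls deposit more matrix, that would slightly understate the effect. Dexamethasone induces the enzyme, but both groups receive it as part of the intended stimulus.

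Finally, adenovirus and Cre can stress cells. GFP at a matched dose controls for the vector, and Cre toxicity large enough to explain this drop is unlikely in cultures that remain healthy and confluent.

Report a 60% reduction in day 7 alkaline phosphatase specific activity relative to GFP controls, from 100 to 40 units per milligram, or equivalently a Cre/GFP ratio of 0.40. Calculate the confidence interval from the three paired isolate log ratios. No further correction for cell number is needed.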